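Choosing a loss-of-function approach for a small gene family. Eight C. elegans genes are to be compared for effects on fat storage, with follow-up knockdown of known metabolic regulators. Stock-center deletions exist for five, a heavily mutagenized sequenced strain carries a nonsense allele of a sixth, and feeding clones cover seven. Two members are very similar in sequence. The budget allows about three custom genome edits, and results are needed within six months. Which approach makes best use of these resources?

Use mutants for the family and save RNAi for the metabolic regulators, since double feeding is unreliable and the similar pair may cross-silence.

1. Order the five deletions now, confirm that they are likely nulls, and outcross them about four times to your N2.
2. Spend two edits deleting the genes without alleles.
3. Outcross the nonsense allele about six times. Use the third edit to replace it if linked mutations remain a concern, or to make the double mutant if the similar pair is tightly linked.
4. Meanwhile, pilot Oil Red O staining with the seven feeding clones, treating results as provisional.
5. Check each outcrossed line's growth from bleached eggs on empty-vector HT115, which can expose background mutations hidden on OP50. Test unexpected delays against an independent allele or by rescue.

Allow three months for strains, one for comparing stage-matched animals in three independent replicates, and two for regulator knockdowns and confirming hits by RNAi or rescue.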